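Overnight culture of mouse intestine is meant to reveal which genes a stimulus switches on. However, the villi, tiny projections of the lining, drop into the medium and can take the entire detectable response with them. Harvesting only the tissue misses it.

Antibody purification is meant to supply protein for analysis. It can enrich molecules with fuller sets of attached sugars, possibly because the others fold poorly and bind weakly. In each case, collection decides what is seen.

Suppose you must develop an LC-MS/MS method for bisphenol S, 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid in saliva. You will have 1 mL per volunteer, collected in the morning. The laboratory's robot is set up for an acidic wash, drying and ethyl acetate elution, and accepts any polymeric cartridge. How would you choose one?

Unlike molecules must share one collection step, so some may be undercounted.

| Case | Kept | Missed |
|---|---|---|
| Intestine | Tissue | Shed villi |
| Protein | Captured molecules | Unbound molecules |
| Saliva | Eluate | Analyte in waste or on sorbent |

An abundant contaminant could thus seem minor. Which one depends on particular chemistry. From urine, with these solvents, Oasis HLB recovers only about 10% of the phenolic acid and does poorly on bisphenol S. Bond Elut Plexa does much better on both, yet loses most of the neutral imidacloprid metabolite.

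In saliva, this is a suspicion to test. On each sorbent, run pooled saliva as blanks, three aliquots spiked before extraction and three spiked afterwards, and take the area ratio as recovery. Favour the analyte needing most sensitivity, give poorly recovered ones their own labelled standards, and fix spike levels last.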